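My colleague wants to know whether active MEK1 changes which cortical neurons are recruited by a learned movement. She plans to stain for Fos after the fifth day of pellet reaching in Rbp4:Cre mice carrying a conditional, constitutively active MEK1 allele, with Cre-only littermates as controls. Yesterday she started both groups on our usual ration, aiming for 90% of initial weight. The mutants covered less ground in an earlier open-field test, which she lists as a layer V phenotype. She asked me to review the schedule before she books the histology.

I advised restoring free feeding today. Rbp4:Cre is active in liver as well as cortex, and MEK1 activation enlarges that organ. Such mice can become ill and die on our usual ration, while the extra liver mass may conceal wasting. Her Fos counts could end up comparing sick mice with healthy ones, which Cre-only controls cannot correct.

She should first check hepatic recombination and liver-to-body weight ratios in a few age-matched spares of each genotype. The cohort then needs at least a week of home-cage sucrose pellets, two habituation days and two shaping days, with 20 shaping reaches required for inclusion. Both groups should lose chow for just 2 hours before a daily 5-minute session, extending toward 4 only if healthy animals barely reach. Body condition needs daily checks, and illness means ending fasts and calling the veterinarian.

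Before interpreting Fos, she should compare attempts and exclusions across genotypes and confirm that controls improve. The open-field result should read "lower spontaneous activity," with liver disease a possible but untested cause.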